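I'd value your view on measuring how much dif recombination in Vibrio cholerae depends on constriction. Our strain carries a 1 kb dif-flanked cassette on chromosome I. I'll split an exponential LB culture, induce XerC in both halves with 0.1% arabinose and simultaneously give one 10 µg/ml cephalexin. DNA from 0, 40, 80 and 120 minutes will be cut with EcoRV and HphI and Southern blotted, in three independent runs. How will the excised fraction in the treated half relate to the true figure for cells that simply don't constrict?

Let's imagine that we get three clean blots and the wrong answer, then work backwards. A Southern blot cannot tell whether its DNA came from living cells. If cephalexin killed cells early, their unexcised cassettes could dilute the signal, and we would blame the lack of constriction.

How much killing would we need? To fake a fivefold drop, roughly 80% of the recovered DNA would have to come from inactive cells. At 10 µg/ml, cephalexin mainly inhibits the septal enzyme FtsI, so we expect cells to keep elongating and replicating as filaments. V. cholerae also tolerates cell wall inhibition well, and cells that lyse largely drop out of the pellet. Some late damage is possible, but that much is unlikely. We can check mass increase and morphology, since colony counts would score each filament only once.

Could we err the other way because we add drug and inducer together? Cells already finishing a septum might recombine before the block takes hold. But cephalexin acts within minutes, while XerC must first accumulate, so that window should contribute little.

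Could arabinose itself interfere? It can round up V. cholerae and halt division, although this is less pronounced in LB. Both halves receive it, and normal growth in the arabinose-only half would settle the point.

So we expect the treated fraction to be close to the true figure for non-constricting cells, with 40 and 80 minutes giving the cleanest comparisons. A large drop can reasonably be read as dependence on constriction.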